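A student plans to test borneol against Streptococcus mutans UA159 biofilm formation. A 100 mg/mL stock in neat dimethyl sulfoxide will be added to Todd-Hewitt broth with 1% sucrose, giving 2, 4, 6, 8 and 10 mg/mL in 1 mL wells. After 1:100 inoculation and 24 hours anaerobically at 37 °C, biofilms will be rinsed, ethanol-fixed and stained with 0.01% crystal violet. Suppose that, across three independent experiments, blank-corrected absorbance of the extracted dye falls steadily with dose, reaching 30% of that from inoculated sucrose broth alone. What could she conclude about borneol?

I'll start with what goes into each well. Reaching 2 to 10 mg/mL from a 100 mg/mL stock takes 20 to 100 µL per mL, so the borneol series is also a series of 2, 4, 6, 8 and 10% dimethyl sulfoxide (DMSO). The comparison wells contain none.

Could the solvent account for much of a 70% loss? Around 1 to 2% is usually tolerated, but 10% is roughly 1.4 M, enough to slow bacterial growth and disturb biofilm formation substantially. The nominal top dose of borneol is about 65 mM. Diluting the broth and sucrose by a tenth should matter little, but DMSO could plausibly explain much or all of the fall.

Then I wonder how much borneol stays dissolved. Its water solubility is roughly 0.7 mg/mL, or 5 mM, below even her lowest dose. This much DMSO should raise that only modestly, so most of the borneol at the higher doses will precipitate. A saturated solution could well affect the bacteria, but the dissolved concentration will be fairly flat across the series while the solvent rises fivefold. Excess solid could replace borneol lost by evaporation, yet the steady decline fits rising DMSO more naturally than rising borneol exposure.

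I think she could conclude only that the borneol and DMSO mixtures reduce retained biofilm biomass. She cannot credit borneol with 70% inhibition or a dose response, and the solvent probably drives much of the trend. She should run DMSO alone at each of the five concentrations, then test borneol over a soluble range, roughly 0.05 to 0.7 mg/mL, in sealed wells at a constant 1% DMSO with a matching vehicle control. Measuring growth alongside would show whether any remaining effect is specific to biofilm formation.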